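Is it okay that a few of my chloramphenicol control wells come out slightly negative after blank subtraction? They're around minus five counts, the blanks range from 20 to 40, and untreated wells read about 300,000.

Yes, that's fine. Your blanks span 20 counts, so minus five is within their scatter, and fully inhibited wells will land on either side of zero by chance. Against 300,000 in the untreated wells, that's complete inhibition.

Keep the negative values when you calculate means, since setting them to zero biases the result upwards. For a log plot, show those wells at a detection limit, usually three standard deviations of the blanks after subtraction, and mark them as below it.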